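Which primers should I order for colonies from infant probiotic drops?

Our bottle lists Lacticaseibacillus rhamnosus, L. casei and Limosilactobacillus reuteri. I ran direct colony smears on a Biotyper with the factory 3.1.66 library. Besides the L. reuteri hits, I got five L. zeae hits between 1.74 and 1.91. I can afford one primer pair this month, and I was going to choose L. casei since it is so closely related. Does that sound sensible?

What stands out is the name L. zeae paired with scores of 1.7–2.0 on that library. For directly smeared probiotics, this usually means L. rhamnosus, which your bottle also lists. Buy those primers first. The library has thirteen L. rhamnosus spectra against one for L. casei, but plentiful references don't guarantee a correct match.

Meanwhile, respot with 70% formic acid and read the rankings. A near tie between L. casei and L. zeae at about 2.2 would give your idea some support.

Pick primers known to exclude L. zeae and L. casei. Use both, plus L. paracasei, as negative controls, and L. rhamnosus as the positive. Confirm positives independently, for example by 16S, before renaming anything, since this advice has only one laboratory behind it. If amplifiable DNA is negative, try L. casei and L. paracasei assays, then housekeeping gene sequencing.

Don't declare L. casei missing from so few colonies. Check pooled growth and the drops by PCR, remembering that labeled L. casei is often L. paracasei.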